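"It isn't there, so it was never built." That inference fails in worm embryos. Their DNA-unwinding enzyme can assemble, remain inactive and be missing by mitosis, even when normal removal is blocked, perhaps because the inactive form falls apart. A late snapshot need not preserve the condition that your manipulation first created.

Try carrying that into cancer biology.

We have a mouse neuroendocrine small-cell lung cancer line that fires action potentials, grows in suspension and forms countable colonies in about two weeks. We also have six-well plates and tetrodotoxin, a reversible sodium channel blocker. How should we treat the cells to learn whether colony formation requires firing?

Here, too, we create a state now and score much later, so it may not survive the wait. Silence is our inactive enzyme, and counting day our mitosis. Treat for a day and wash, and the silence is lost. These cells add a twist that worms couldn't predict: washout increases colonies, probably through compensatory hyperactivity. We would decide that firing holds growth back.

The embryologist can film earlier, but we must wait for colonies, so our block has to last. Keep 1 µM tetrodotoxin present throughout, and expect fewer colonies than with vehicle. Run washout separately as possible stimulation, measuring the activity marker phospho-CREB before treatment, during it and at several times after release.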